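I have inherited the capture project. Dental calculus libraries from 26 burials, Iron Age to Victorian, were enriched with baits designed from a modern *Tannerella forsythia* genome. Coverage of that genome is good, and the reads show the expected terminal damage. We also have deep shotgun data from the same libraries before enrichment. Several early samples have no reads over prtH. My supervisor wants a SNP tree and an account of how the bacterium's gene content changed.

I first need to know what the baits caught, since they also bind close relatives. Old calculus often holds *Candidatus* Tannerella abscondita, a sister species without prtH or forsylisin. Its reads map to *T. forsythia* and carry real damage, so it could pass for an ancestor that had yet to gain virulence.

1. I will assemble and bin each sample's shotgun reads separately, since the captured reads favor whatever the baits contain. Bins need at least 50% completeness and under 10% contamination, ideally 90% and 5%.
2. I will add isolate genomes and ancient and modern metagenome-assembled genomes from the whole genus, including unnamed ones.
3. The deciding step is clustering at 95% average nucleotide identity with dRep. Each cluster should form a clade with both species-derived and universal markers. I will distrust poor singletons and consider merging clusters at 93–95% if the tree does not separate them. Plotting completeness and contamination beside the tips will expose grouping by quality.
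4. Only then will I choose references, one per cluster, and map against them all at once. I will flag mixtures and make one SNP alignment per species. Samples that failed to assemble get provisional labels.
5. I will annotate everything the same way, build a pangenome, and follow gene frequencies through time within each species. If the prtH trend disappears, it reflected which species we sampled. Finding a gene in relatives from other hosts would favor loss over recent gain.
6. I will recheck any samples with excess SNPs or matching sets of missing genes, and confirm absences with shotgun reads. Repetitive genes such as forsylisin assemble badly, and genes near 35% GC can drop out of ancient data under either method.

Missing genes alone will not tell me which species I have, or that it was harmless.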